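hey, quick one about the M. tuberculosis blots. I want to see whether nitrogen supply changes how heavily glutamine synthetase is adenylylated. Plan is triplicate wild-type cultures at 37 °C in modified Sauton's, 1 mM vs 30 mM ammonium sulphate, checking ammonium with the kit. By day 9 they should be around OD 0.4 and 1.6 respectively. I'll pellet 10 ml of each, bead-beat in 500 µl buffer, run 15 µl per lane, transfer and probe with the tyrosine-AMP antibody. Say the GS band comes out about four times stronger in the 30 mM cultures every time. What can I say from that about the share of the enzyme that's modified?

The antibody reports how much adenylylated GS is in the lane, which depends on how much extract you loaded, how much of that is GS, and what share of the GS is modified. So the first thing to ask is whether the lanes are comparable, and here they aren't. You're pelleting the same volume from cultures at OD 0.4 and 1.6, lysing in the same volume and loading the same volume. The 30 mM lanes will therefore hold roughly four times as much cell material, which alone predicts your fourfold stronger band. Triplicates will just reproduce that imbalance.

You can't divide by four and conclude that nothing changed, either. GS abundance itself responds to nitrogen, typically rising when it is scarce, so equal signal per cell could hide a real difference in the modified share.

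Measure protein in the lysates and load equal amounts, confirming with a total protein stain. Then probe for total GS on the same or a parallel blot, and compare the AMP-to-GS signal ratio with both in their linear range. Harvesting at matched OD would also help separate nitrogen supply from growth stage.

As planned, the blot can't tell you whether the modified share has changed, because a fourfold stronger band is just what you'd expect from loading four times the cells.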